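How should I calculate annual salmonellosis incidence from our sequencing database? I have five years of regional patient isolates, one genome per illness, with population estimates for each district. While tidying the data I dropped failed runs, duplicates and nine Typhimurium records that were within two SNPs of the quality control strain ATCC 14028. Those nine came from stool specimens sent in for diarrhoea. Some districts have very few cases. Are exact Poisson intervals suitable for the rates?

They are suitable for independent cases, but first restore those nine patients as provisional cases. Descendants of ATCC 14028 occur in people, livestock, produce and rivers, often with core genomes identical to laboratory stocks. Stocks themselves commonly differ by a few SNPs, so no distance filter can pick out contaminants. Yours may be deleting real illnesses, which matters most in small districts.

Work through each record as follows.

1. Allow for contamination or a mix-up, an infection caught in a laboratory, and an infection from food, animals or the environment.

2. Ask every laboratory that touched the specimen which controls it used and on what dates. Contamination is unlikely if the strain was absent, and more plausible if both were handled manually at the same time.

3. Compare the whole assembly with the reference and its close relatives, after removing contaminating DNA and sequencing controls. Engineered markers or transposons indicate laboratory origin. Newly gained natural plasmids or prophages favour time outside. Usually you will find neither, which decides nothing.

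4. Look up where, when and from what the related genomes were obtained, and confirm key details with submitters. Recovery by independent laboratories that do not use the strain supports circulation.

5. Check interviews for food, animals, laboratory work, practical classes, household contacts and biological waste transport. A patient with no laboratory connection can still be truly infected.

6. Reculture any stored stool. For current illnesses, independent testing of a fresh specimen is better. Resequencing the isolate cannot exclude earlier contamination.

Remove a patient only on independent evidence of contamination or a mix-up. Laboratory-acquired infections still count. Then divide each year's cases by the population, multiply by 100,000, and state how many have an unresolved source. Do not treat the nine as one outbreak on similarity alone, because identical genomes turn up in unrelated settings.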